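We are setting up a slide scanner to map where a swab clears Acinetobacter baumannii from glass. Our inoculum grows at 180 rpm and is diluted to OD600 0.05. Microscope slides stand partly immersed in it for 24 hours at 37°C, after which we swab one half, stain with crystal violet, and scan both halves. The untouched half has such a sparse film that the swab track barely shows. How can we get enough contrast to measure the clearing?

I would take the inoculum off the shaker before adjusting the scanner. Stretching image contrast also magnifies background, and it cannot supply missing biomass. Although you read images instead of extracted dye, you still depend on a day of biofilm growth on glass, and that growth is much heavier from an unshaken starter. Bringing cultures to the same OD does not make them equivalent.

1. Put a fresh colony in broth and leave it motionless at 37°C for roughly 24 hours. Use the same vessel and volume every time.
2. Mix at harvest and read the OD600. The volume to transfer is 0.05 × final volume ÷ measured OD, so 40 mL needs 2.5 mL of a starter at 0.8.
3. Set up the slides promptly. A shaken refresher culture could cancel the advantage.
4. On the first run, include three independent starters grown each way for equal times, and compare background-corrected staining on unswabbed glass at fixed scanner settings.

That check matters because I cannot predict the gain in your format. Afterward, use unshaken starters for every slide, and describe the tracks as loss of stained material, since the dye does not show killing.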